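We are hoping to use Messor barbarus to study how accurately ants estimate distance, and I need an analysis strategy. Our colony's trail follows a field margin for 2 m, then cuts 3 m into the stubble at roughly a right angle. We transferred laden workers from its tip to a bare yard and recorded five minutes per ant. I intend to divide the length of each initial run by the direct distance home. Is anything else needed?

Ending the homeward run at the first sharp turn is standard, but it assumes the ant has begun looking for her nest. On your trail she might instead be starting the field-margin leg, a switch that can occur without pheromone or recognisable surroundings. Your ratio would then describe only part of her return. Evidence for this comes from another harvester, Veromessor pergandei, so check it in Messor as follows.

1. Survey both legs for homeward bearing, length and width, allowing ±arctan(half-width/length) around each bearing. Anchor the capture point at release to plot the fictive corner and nest.

2. Keep all five minutes. Separate segments at direction changes beyond 60° that continue for at least 20 cm, and give each its own origin.

3. Examine each segment in order across workers using Rayleigh's Z = nr², with n workers and mean resultant length r. The second segment matters most. Clustering argues against search, while uniformity is compatible with it, although a small sample may miss real orientation.

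4. For clustered segments, see whether the mean's 95% confidence interval matches either leg, the corner, the nest or the release point. The margin's bearing supports retracing, and a return towards release suggests backtracking. Leave other directions unexplained. Decide on direction, as a switch may come at around 40–80% of the distance to the corner.

5. From each worker's turn, find the nest bearing as atan2(eastward offset, northward offset). A paired circular test against her actual heading helps separate route following from a shortcut home.

6. If they switch, investigate why. Before transfer, hold some workers from the tip at the corner for 20 seconds, and have others cover the first half of the stubble leg twice. A switch confined to the walkers points to path-integration state.

If retracing is supported, report run lengths leg by leg. Do not equate shortfalls with odometer error, because missing pheromone may itself shorten the runs.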